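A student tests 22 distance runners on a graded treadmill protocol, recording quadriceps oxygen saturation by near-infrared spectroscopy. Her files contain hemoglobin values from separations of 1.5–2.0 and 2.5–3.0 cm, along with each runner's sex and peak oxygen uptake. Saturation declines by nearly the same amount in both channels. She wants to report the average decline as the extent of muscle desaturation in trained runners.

**1. Both channels look through the same subcutaneous fat. What does their agreement establish?**

It establishes only that choosing between these separations matters little. Fat resembles muscle in resting saturation but changes less during exercise, so it can shrink both declines together.

**2. Doesn't measuring at several distances remove surface tissue, especially in slim runners?**

It largely removes thin absorbers such as pigment, which move the intercept of log amplitude against distance while barely altering the slope. Even a few millimetres of fat occupy part of the sampled volume and remain in the result.

**3. What should she do before reporting?**

She should measure adipose thickness at every runner's probe site. For each channel, she should regress the fall from easy jogging to exhaustion on thickness and report the slope with its confidence interval. A negative slope that sex or fitness does not explain means the falls are probably attenuated. A flat slope in this small group is inconclusive. She should also compare total hemoglobin (HbT) using 100 × (HbT_long − HbT_short)/HbT_short, where a positive value suggests layering.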